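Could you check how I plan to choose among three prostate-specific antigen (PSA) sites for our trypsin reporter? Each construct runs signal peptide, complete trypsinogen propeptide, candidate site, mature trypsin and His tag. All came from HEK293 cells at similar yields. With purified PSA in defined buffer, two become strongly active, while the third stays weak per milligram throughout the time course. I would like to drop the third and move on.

Go ahead and drop it. A good site can look bad when it has replaced trypsinogen's acidic propeptide, because losing that segment can reduce both expression and the activity obtainable from each milligram. Your constructs all carry the complete propeptide ahead of the site, so that explanation does not apply, and their similar yields agree. You can read the weak signal as poorer performance of that site in your reporter, with no rebuilding.

Choose between the other two in the ordinary way. Use the time courses to set an incubation at the plateau, then run substrate curves on treated and untreated protein. Divide activated Vmax by untreated Vmax, and favor the larger ratio, using activation speed to settle a tie. For the winner, confirm by immunoblot that the propeptide comes off, and use N-terminal sequencing to show that PSA exposes the correct first residue.

Before moving from buffer to real samples, test any other proteases they contain. Enterokinase will still switch this reporter on, and serum inhibitors can stop PSA from doing so.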